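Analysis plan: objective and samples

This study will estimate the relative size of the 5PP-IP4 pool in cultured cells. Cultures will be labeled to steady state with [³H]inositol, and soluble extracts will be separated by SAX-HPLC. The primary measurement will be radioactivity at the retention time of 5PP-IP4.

Retention time alone will not justify assigning the whole peak. In HCT116 cells, stable deletion of IP6K1 and IP6K2 greatly lowers this signal without abolishing it, and raises a neighboring minor IP5 peak.

We will resolve radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards and integrate their matching sample peaks individually. Wild-type cells will be run alongside cells lacking every expressed IP6K, which must show undetectable IP7 and IP8 with unchanged IP6 and major IP5. After normalization to lipid counts, the net IP6K-dependent share will be 1 − R, where R is the knockout-to-wild-type ratio for the 5PP-IP4 peak.

Is this certain to recover the true 5PP-IP4 content? No. That reading requires an equal remnant in both genotypes, and the rise in the neighboring peak gives reason to question this. Nor is the pattern established across cell types or gradients, so our own runs must decide.

If the knockout peak reaches baseline, we will assign the whole wild-type peak to 5PP-IP4. Otherwise, we will report the difference as IP6K-dependent and the remainder as unidentified.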